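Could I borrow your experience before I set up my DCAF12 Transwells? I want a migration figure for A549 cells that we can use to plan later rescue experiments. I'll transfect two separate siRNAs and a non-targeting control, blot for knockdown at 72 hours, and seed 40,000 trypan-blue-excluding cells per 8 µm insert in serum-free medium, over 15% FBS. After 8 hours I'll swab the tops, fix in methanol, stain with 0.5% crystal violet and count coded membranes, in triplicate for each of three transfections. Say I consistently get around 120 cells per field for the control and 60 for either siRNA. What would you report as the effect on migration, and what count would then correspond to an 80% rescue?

Your count depends on how many cells are available as well as how well they move, so I would first ask whether DCAF12 knockdown could halve it through growth or survival. Seeding equal viable numbers removes the difference in cell number accumulated over 72 hours. A549 cells double in roughly a day, so even complete arrest against freely dividing controls would only take 120 to about 95 in eight hours, and the real effect should be smaller. Death alone would require losing about half of the cells that had just excluded dye. Trypan blue can miss early apoptosis, but nothing you describe suggests loss on that scale.

I also considered whether the handling could selectively remove or hide knockdown cells. Transfection reagent stresses cells and detachment can clip adhesion receptors, but your control shares both. Trypan blue is toxic with prolonged exposure, but only touches the counting aliquot. A549 cells tolerate eight hours without serum, while the FBS below both attracts them and coats the membrane with adhesive proteins in every group. Swabbing clears the upper face, and methanol shrinks the cells underneath but fixes them in place without harming standard membranes. Crystal violet can outline pores, but these are distinguishable from nucleated cells, and counting is insensitive to stain uptake per cell. None of this is likely to create a twofold difference with both siRNAs.

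With knockdown confirmed, I would report that DCAF12 depletion reduces serum-directed Transwell migration by about 50% over eight hours. An 80% rescue recovers 80% of the 60-cell deficit, so your target is 60 + 0.8 × 60, or about 108 cells per field, which is 90% of control. In the rescue experiment, apply the same calculation to the empty-vector control and knockdown counts obtained alongside it.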